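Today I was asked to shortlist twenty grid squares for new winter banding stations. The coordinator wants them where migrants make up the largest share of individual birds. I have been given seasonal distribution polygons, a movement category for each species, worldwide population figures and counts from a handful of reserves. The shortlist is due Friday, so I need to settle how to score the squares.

These polygons come from outlining known occurrences, and the population figures are rough totals over enormous areas. Neither records local numbers. Dividing population by range area could let a few species, perhaps scarce here, decide my shortlist.

I'll score each square as full migrant species divided by all species present in winter. That usually follows the share of individuals at least as well, with little bias unless migrants are systematically commoner or rarer locally. The supporting evidence is geographically narrow, so I'll check that condition, and both scorings, against the reserve counts before ranking.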